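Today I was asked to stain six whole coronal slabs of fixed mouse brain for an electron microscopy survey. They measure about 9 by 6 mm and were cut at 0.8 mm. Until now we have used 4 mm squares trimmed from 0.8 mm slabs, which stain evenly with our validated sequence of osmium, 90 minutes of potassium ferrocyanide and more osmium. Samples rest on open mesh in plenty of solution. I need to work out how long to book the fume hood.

The thickness is still 0.8 mm. Reagents enter through both broad faces, so the deepest tissue lies 0.4 mm from the liquid, exactly as it does in our trimmed squares. The extra width leaves that distance unchanged.

I would have to rethink the ferrocyanide step if these were blocks well over a millimetre thick. That bath can take osmium out of the exterior while the interior is still waiting. A brief soak may then leave gradients, and a very prolonged one at room temperature can destroy the tissue. In that case I would want a protocol proven at the new thickness, or a series of durations judged at edge and core.

Here our existing validation already covers the depth involved, so I have no reason to lengthen anything or run a timing series. I will keep the 90 minutes and both osmium steps as written, lay the slabs out without overlap, and look over the first sections as I always do. My usual hood booking will be enough.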